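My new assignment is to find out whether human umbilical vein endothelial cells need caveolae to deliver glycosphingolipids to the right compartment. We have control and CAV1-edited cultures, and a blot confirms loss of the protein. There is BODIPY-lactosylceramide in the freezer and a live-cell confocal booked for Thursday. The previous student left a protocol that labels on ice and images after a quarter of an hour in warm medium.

That protocol could make the cultures look identical even if sorting differs. Caveolae are a slow, minor route, and in mouse fibroblasts the defect takes hours of excess lipid to show. Waiting longer after a cold pulse would add no lipid, so I need continuous loading.

I will leave 5 µM albumin-complexed probe on for 3 hours at 37 °C, wash, and chase for 1 hour at 37 °C without it. Near the end I will add 20 nM LysoTracker Deep Red, then image live. My readout will be each cell's background-corrected BODIPY signal within the LysoTracker mask, divided by its total. Shifting one channel by more than a punctum's width will estimate chance overlap.

If the pattern carries over, edited cells will trade their perinuclear pool for bright lysosomal spots. Cold binding and the 15-minute sample become controls that should match.

I cannot assume it carries over, since labs disagree and these are different cells. I will check independent edits and vary concentration and loading time separately. Any difference will apply to lipid excess, leaving normal loads untested.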